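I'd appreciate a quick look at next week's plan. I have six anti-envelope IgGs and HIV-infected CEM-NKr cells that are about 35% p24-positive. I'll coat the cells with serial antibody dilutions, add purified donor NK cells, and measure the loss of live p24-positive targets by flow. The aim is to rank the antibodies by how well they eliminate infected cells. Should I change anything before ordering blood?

Go ahead with CEM-NKr. The line becomes a concern when monocytes have to swallow it whole, probably because of its size. Reports on that vary, so test it alongside primary CD4+ T cells if you ever measure engulfment.

Your effectors are NK cells, which kill through contact and never need to enclose the target. Run the dilutions with irrelevant IgG, no-antibody and known positive controls. Calculate the percentage loss of live p24-positive targets relative to wells containing NK cells without antibody, and rank the curves within each donor.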